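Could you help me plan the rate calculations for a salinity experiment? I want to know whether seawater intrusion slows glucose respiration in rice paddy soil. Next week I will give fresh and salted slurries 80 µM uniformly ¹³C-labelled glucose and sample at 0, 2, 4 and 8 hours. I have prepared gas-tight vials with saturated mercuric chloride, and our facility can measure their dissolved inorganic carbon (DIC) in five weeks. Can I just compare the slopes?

The slopes need an independent check first. Even generous mercury doses can leave cells respiring glucose in the vials. If salt slows uptake, the late salted samples will contain more leftover glucose, and its conversion during storage could conceal the inhibition.

Split every withdrawal, including time zero. Poison one part as planned, and immediately freeze 2 ml without mercury at −20 °C or colder. Quantify labelled and unlabelled glucose in that portion by gas chromatography–mass spectrometry, with standards matched to each salinity.

For every poisoned vial, multiply DIC concentration by the ¹³C atom fraction above natural abundance. This excess should start near zero and cannot legitimately surpass six times the fall in labelled glucose. A 10 µM fall, for example, allows 60 µM. Exclude and report anything above its allowance by more than the combined analytical error. Small artefacts may escape, since some glucose becomes biomass or fermentation products.

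Then compare slopes, adjusted for withdrawals, headspace, dilution and the labelled share of glucose.

How often poisoning fails is unknown. Ideally, first spike fixed slurry water with label and see whether its excess grows over five weeks.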